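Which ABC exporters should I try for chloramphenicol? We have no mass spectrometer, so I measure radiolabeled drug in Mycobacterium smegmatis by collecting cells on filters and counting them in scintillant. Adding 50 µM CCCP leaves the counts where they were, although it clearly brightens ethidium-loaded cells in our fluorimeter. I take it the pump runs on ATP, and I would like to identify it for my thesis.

Keep proton-driven pumps on your shortlist. CCCP can raise ethidium without raising a drug whose accumulation depends on a transporter from such a family. Substrate differences, cell density or incubation time might explain this. The evidence is slim, but counting radioactivity would not remove the problem. Match your assay conditions, report any remaining null as no detectable CCCP effect, and do this.

1. Pick candidates from several families, ideally using a transposon screen at partially inhibitory chloramphenicol. Confirm that knockdown sensitizes cells.
2. Induce CRISPR interference for 18–24 hours. Bring along a non-targeting guide and knockdowns of related transporters that were not hits.
3. Treat half of each culture with paraformaldehyde for one hour. Use 2% for ethidium, and start with the mass spectrometry concentration, 4%, for your filters.
4. Validate fixation. CCCP should boost ethidium only in living cells, while a known wall defect should boost it in fixed cells too.
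5. Start with 20 µM drug for four hours and two cold washes. Subtract filter blanks and calculate A = cell counts / (initial medium counts × optical density).
6. Work out R = A(depleted) / A(undepleted) across biological replicates, keeping live and fixed cells separate because fixation moves the baseline. This is the central comparison. Fixed cells cannot pump, so R above one only in live cells suggests efflux. Elevation in both suggests an envelope defect, with additional efflux still possible.
7. Check calcein AM accumulation, which should stay unchanged for a selective pump. Dyes cannot replace your drug measurement.
8. Reintroduce a guide-resistant gene with its operon partner, alongside a similarly expressed, predicted transport-inactive mutant. Only the active protein should lower counts. Growth is a poor substitute, since inactive protein can partly restore it.

Even full agreement does not prove direct transport, and redundant pumps can hide single knockdowns. Metabolism-dependent uptake or breakdown undermines the fixed comparison, so check chromatographically that your label still represents intact drug.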